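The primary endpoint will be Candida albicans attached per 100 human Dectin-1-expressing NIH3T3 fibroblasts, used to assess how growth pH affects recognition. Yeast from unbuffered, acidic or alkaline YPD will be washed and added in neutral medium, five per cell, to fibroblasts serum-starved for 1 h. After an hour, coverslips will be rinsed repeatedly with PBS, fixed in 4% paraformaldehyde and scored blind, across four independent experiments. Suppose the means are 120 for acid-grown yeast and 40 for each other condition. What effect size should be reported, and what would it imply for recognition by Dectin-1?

The growth medium is meant to alter the yeast wall, but acid could change charge or adhesins as well as beta-glucan exposure. Washing and transfer to a common neutral medium remove carried-over acid and reset the ionisation of surface groups, so only lasting wall changes remain. Weak electrostatic attachment is also screened by physiological salt and reduced by repeated rinsing. To explain the result, receptor-independent binding would have to add 80 yeast per 100 fibroblasts, twice the entire baseline. Some contribution is possible, but increased exposure of beta-glucan, the ligand for Dectin-1, is an established response to acidic growth and is the likelier explanation.

The neutral incubation has its own effect, since an hour in warm medium can start germ tubes and wall remodelling. All groups receive that treatment, however, and remasking of glucan would tend to shrink the difference. Much of the initial contact will also occur before extensive remodelling.

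The remaining handling could matter if it selectively removed or created binding. PBS without calcium would weaken many C-type lectins, but Dectin-1 binds glucan independently of calcium. Brief serum starvation is shared across groups and reduces opsonin effects. Paraformaldehyde comes after unbound yeast have been rinsed away, so it cannot plausibly generate a threefold difference.

The effect to report is a threefold increase in attachment for acid-grown yeast, or 80 additional yeast per 100 fibroblasts, with a confidence interval from the four experiments. With 500 yeast offered per 100 cells, this corresponds to about 24% versus 8% of the inoculum, while alkaline growth shows no apparent change. The result supports enhanced recognition by Dectin-1 after acidic growth, consistent with glucan unmasking, although it does not imply threefold greater affinity or signalling. Parental fibroblasts or soluble glucan blockade would establish how much of the attachment is receptor-dependent.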